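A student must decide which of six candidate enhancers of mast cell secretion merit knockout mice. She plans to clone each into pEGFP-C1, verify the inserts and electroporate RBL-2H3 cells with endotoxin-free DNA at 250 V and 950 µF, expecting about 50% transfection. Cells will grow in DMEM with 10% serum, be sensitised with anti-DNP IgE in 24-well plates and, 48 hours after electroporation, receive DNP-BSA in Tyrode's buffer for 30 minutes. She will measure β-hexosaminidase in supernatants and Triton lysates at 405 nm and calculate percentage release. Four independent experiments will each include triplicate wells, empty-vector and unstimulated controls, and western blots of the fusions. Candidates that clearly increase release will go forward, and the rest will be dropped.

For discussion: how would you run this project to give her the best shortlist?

Because negative candidates will be dropped, I want to know whether a real enhancer could look inactive. RBL-2H3 cells are an imperfect model of mouse mast cells, but their IgE pathway is reasonable for a first screen. Endotoxin-free DNA, two days of recovery and the empty vector deal adequately with general electroporation effects. An N-terminal GFP could disturb some proteins, although nothing stated about these candidates justifies rebuilding the constructs.

The readout is harder to accept. Bulk β-hexosaminidase release works well for drug treatments or stable lines, where essentially every cell is affected. Here, all the cells contain the enzyme, but only about half will express the construct. As a rough illustration, a candidate raising release from 30% to 40% would move the whole well to just 35%, which could easily disappear into ordinary variation.

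Even that may be optimistic. Larger fusions often transfect less efficiently than GFP alone, and cells burdened by them may detach or be outgrown within 48 hours. Each candidate would then be diluted by a different amount, so the ranking would partly reflect delivery. Western blots cannot resolve this, since a few strongly expressing cells can give the same band as many weak ones. Four experiments improve precision but leave that bias intact.

I also wonder about room for an increase. No antigen concentration is given, and a saturating dose could conceal a protein that makes cells more sensitive to stimulation.

I am fairly confident that the present design risks discarding real enhancers, so I would make two changes. First, I would measure degranulation per cell by flow cytometry, using surface CD63 with a far-red antibody, and compare live GFP-positive cells with GFP-negative cells from the same well and with empty-vector cells of similar brightness. Second, I would titrate DNP-BSA and screen at a dose giving roughly half the maximal response. Candidates that consistently increase degranulation in expressing cells would make the shortlist.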